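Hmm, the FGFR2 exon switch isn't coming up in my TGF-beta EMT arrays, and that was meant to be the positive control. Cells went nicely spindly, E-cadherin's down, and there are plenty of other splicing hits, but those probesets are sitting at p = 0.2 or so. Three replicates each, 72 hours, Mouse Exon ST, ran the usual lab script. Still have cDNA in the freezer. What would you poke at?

I'd run RT-PCR on that cDNA first, because the array could easily miss a real switch. Use separate qPCR assays for IIIb and IIIc, normalized to a constitutive Fgfr2 region, and add Esrp1 and Esrp2. The exons are similar in size, so flanking primers alone won't separate them well on a gel.

In order, I'd suspect these:

1. The probesets are too weak or noisy. Fgfr2 can fall during EMT, and three replicates give little power. Check DABG and plot both exons per sample. If they move in opposite directions, test the IIIc to IIIb log ratio directly with limma.

2. The script is testing the wrong probesets. Map them to both exons in the correct genome build, and check that a core-only setting or detection filter hasn't dropped IIIc. Require detection in just one group.

3. The switch hasn't happened yet. Spindly cells and reduced E-cadherin can precede it, particularly if Esrp1 is still high. Try a time course out to 7 to 10 days, refreshing TGF-beta every two days, and confirm that untreated cells mainly express IIIb.

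If PCR shows the switch, use that as your control and carry on. If Fgfr2 is barely expressed, use Cd44 variant exons or Enah exon 11a instead.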